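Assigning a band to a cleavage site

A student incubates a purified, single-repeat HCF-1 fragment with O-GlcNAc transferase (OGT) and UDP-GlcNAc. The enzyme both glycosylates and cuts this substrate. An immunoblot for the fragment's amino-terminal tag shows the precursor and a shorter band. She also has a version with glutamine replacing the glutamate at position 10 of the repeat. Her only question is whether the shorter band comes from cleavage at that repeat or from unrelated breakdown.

The glutamine mutant is the right control. Incubate equal amounts of mutant and wild type in separate tubes with the same OGT preparation and cofactor. Include a reaction without enzyme for each, take samples at several times, and run them on one blot. A band of the expected size that accumulates only with wild type and OGT can be assigned to cleavage at the repeat. A band that forms equally from the mutant, or without enzyme, points to other breakdown.

This substitution does cause trouble when the question is whether cleavage affects nearby glycosylation. The mutant repeat binds cofactor-loaded OGT more tightly and lowers upstream glycosylation, probably by holding the enzyme at a site it cannot cut. That question calls for blocking cleavage by disrupting docking, with a repeat deletion as confirmation.

The student, however, is only identifying a band and draws no conclusion about sugar levels. She needs a repeat that cannot be cut, and the mutant provides one however tightly OGT binds. She can proceed with the two proteins she has.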